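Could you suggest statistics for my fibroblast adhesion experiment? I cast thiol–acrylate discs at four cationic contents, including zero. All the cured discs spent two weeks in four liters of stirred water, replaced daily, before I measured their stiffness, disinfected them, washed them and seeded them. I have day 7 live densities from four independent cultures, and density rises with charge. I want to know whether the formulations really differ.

The usual first choice is an ANOVA on live density, and it is appropriate here. Charge comparisons can mislead when gels receive only a brief rinse, because residues probably hold back cells on neutral gels while strong charge compensates. Your finished discs had two weeks of daily water changes, which already amounts to extensive dialysis.

Average the fields and discs for each formulation within each culture. Fit formulation as the factor and culture as a block, then compare each charged gel with neutral using Dunnett's test. Report differences with confidence intervals, alongside stiffness and preparation details.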